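Can a cell's contents tell you how busy it is? Fly cells treated with Latrunculin A take in fluorescent dextran slowly, but also expel it slowly. After a long exposure they look like untreated cells, and only a brief one reveals the difference.

Conversely, a metabolite that transmits a drug's effect may become scarcer inside treated cells, possibly through export, and be overlooked by anyone hunting for increases. Both readings are balances of gain and loss.

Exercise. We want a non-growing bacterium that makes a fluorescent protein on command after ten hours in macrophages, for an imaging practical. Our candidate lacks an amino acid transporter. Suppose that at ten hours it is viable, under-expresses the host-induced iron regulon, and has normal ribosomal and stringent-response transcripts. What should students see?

Solution. The candidate's promise rests on a pool of molecules, and pools can look alike at very different throughputs. Like the dextran, its ribosomal transcripts may disguise a slowdown, here because sequencing measures only proportions. The weak iron response may be the visible part of a wider silence, so students could well see dark bacteria.

Such a mutant can be unable to induce anything despite normal ribosomal and stringent-response transcripts. Before calling its defect iron-specific, test an anhydrotetracycline-inducible reporter in both mutant and wild type, pulsing with 300 ng/mL for two hours at one and ten hours. Include vehicle controls and viable counts. Only a minority even of wild type may respond, so compare fractions, and reject the candidate if it alone loses its response late.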